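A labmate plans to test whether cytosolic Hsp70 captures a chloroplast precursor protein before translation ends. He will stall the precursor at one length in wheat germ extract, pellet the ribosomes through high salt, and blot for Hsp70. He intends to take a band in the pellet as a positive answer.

A band could appear without any precursor binding. Human ribosomes stalled on luciferase retain Hsp70 after high salt regardless of chain length, and it crosslinks to ribosomal eL24. I think losing the 40S may bare that site, and I would want to exclude something similar in wheat. He should compare short and long precursors with equally washed chain-free 60S, probe both subunits, and express Hsp70 per 60S. Matching levels would favor background, whereas a length-dependent excess would merit crosslink mapping. I would approve the plan once those lanes are added.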